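A gene knockdown can look normal when you count embryos retained in the spermathecae of worms that have been crawling freely, yet fail about half its transits when the worms are immobilized and filmed. This happens with gpb-2 RNAi in C. elegans, where filming also reveals abnormal calcium signaling, while immobilized controls complete transit. Counting first and filming only the hits would discard this gene. Be alert whenever a normal occupancy count is your only reason for ruling out a role in spermathecal contraction.

One possible explanation is that body wall contractions help moving worms expel embryos from a weak spermatheca. Alternatively, the mount itself may push a weakened spermatheca into failure. Either way, film ovulations as well as counting, because filming exposes a defect that the count misses.

1. Score occupancy alongside empty vector (about 20% occupied) and plc-1 RNAi (about 100%). Raised occupancy is a workable way to pick genes for follow-up.

2. Film candidates with normal counts too. One workable method is to immobilize young adults on 5% agarose pads with 0.05 µm polystyrene beads. Record one of the first three ovulations at one frame per second until exit, or for up to 30 minutes.

3. Compare the fraction of failed transits with that of identically mounted controls. Report both assays, and describe genes found only by filming as defective under immobilization.

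4. Before relying on counts in a large screen, run a pilot with empty vector, gpb-2 RNAi and a few candidates with normal occupancy. Split age-matched worms from the same RNAi plates between the count and five to ten movies each. If a knockdown with a normal count fails transit while controls succeed, the first rule to try is to drop genes only when both assays look normal.

The outright miss is established for this one knockdown in otherwise wild-type worms. In gsa-1 gain-of-function worms, which already fail some transits, the same RNAi does not detectably increase trapping on film. Counting does catch other regulators, including gsa-1, kin-1, kin-2, gpb-1 and pde-6. How often it misses genes is unknown, so a normal count does not clear your other candidates. If you want only genes that cause strong retention in freely moving worms, count and move on. If you want to rule a gene out, film it first, or list it as unresolved.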